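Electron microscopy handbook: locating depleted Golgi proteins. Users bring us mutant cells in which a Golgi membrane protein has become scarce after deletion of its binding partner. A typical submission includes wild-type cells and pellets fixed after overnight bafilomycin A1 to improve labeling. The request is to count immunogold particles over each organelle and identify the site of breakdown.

1. Do not assign the site from these counts. Long bafilomycin exposure can apparently trap lysosome-bound protein in the Golgi.
2. Request fresh cultures of both genotypes without bafilomycin, half given E64d, leupeptin and pepstatin A for 24 hours. Unchecked digestion can conceal arrival.
3. Purify lysosomes, verify purity, and blot for the protein and small fragments, because labeling misses destroyed epitopes.
4. Normalize to a lysosomal membrane marker and compare all four samples. A mutant excess with fragments, or with inhibitors, indicates delivery. Negative results are inconclusive because inhibitor responses vary.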